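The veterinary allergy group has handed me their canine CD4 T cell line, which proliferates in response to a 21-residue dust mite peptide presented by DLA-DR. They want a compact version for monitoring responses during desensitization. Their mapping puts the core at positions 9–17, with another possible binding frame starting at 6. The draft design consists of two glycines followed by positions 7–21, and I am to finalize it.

I will restore native positions 5 and 6 in place of those glycines. They are P-4 and P-3, where native residues can contribute severalfold to potency, and a spacer recovers only part of that. The other frame's first anchor comes back too, but losing the flank could hurt more than any competition. Support for this is narrow and comes from mice, so I will titrate native 5–21, the glycine design and the parent together. Whichever short version we adopt must repeatedly preserve both half-maximal dose and peak proliferation.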